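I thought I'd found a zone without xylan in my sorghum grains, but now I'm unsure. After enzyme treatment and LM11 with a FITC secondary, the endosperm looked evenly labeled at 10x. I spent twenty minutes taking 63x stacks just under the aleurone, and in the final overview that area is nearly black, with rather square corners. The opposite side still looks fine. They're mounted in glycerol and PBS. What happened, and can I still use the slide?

You almost certainly photobleached the FITC. The area was labeled before you took the stacks, and square corners match the scanned field. A 63x objective concentrates the light on a small patch, and FITC fades quickly in glycerol and PBS without antifade. Your first overview is the one to trust, and it shows that the LM11 epitope was there.

To confirm it, compare the dark patch with your saved stack positions, or scan an expendable area at the same settings for a few minutes and zoom out to look for a second box.

The slide is still usable outside that patch, although the bleached dye won't recover. Float the coverslip off in PBS, rinse, and remount in an antifade such as Citifluor AF1, Vectashield or ProLong Gold, allowing the last to cure for a day. Store it dark at 4 °C, and image the same layer on the untouched side. Don't measure intensities from the existing stacks, because later planes had already been exposed while the earlier ones were collected, which can create a false gradient.

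If you need that exact region, label the neighboring section with the same enzyme treatment. Repeating the primary and secondary on this slide may restore some signal, but the bleached antibodies still occupy binding sites, so the result would only be qualitative.

Next time, use antifade from the start and, if possible, an Alexa Fluor 488 anti-rat secondary, which is much more stable and uses the same filters. Find your field in transmitted light, start at around 1 to 2% laser power, average no more than twice, and take only the planes you need. Test those settings on a spare area by imaging one plane before and after a stack. If it loses more than about 10% of its brightness, reduce the power or dwell time. Always save the overview before going to high magnification, so that you have an unbleached one for the figure.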